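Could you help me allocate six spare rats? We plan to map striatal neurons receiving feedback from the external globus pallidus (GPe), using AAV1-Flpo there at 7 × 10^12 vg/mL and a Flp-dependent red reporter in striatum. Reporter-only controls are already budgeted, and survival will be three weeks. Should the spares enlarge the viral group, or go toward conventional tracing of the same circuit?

Leaky expression is the usual fear, but your reporter-only controls will reveal that. I'm more interested in the word "feedback", because a loop gives a label two ways to arrive. Repeating an ambiguous measurement makes it more precise without separating its sources, and readers will assume that the heavier pathway supplied it.

For you, that is the projection from striatum to GPe, which AAV1 can climb backward. Judging by its bulk could greatly overstate contamination and get a sound map dismissed. For unknown reasons, this preparation appears capable of labeling mostly GPe recipients, though experience differs between labs and you need your own test.

So choose the tracing. Give three rats 5% FluoroGold at the same GPe site, at least four days before perfusion. Label GPe axons in the others, confirming that the boutons contain VGAT rather than VGluT1 or VGluT2. Outline striosomes by mu-opioid receptor staining, and pair each with an equal area of adjacent matrix within the reporter's spread. FluoroGold cells should divide evenly, while boutons should favor matrix about fivefold. An even split of your red cells would suggest retrograde labeling, and a strong shift toward matrix would support calling them putative recipients.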